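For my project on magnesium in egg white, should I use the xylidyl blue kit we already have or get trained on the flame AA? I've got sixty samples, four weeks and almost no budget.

Use the kit, provided it passes a one-day check. Egg white contains roughly 110 mg/kg magnesium, enough to let you dilute away much of the protein interference.

1. Make sure you have reagent for about 180 reactions, covering duplicates, standards and checks. Scaling down to microplates will stretch it.
2. Homogenise each white gently but thoroughly, keeping yolk out. Weigh about 1 g, since it pipettes badly, make up to 10 mL with deionised water and spin out any strands. Expect about 11 mg/L (0.45 mM), within the range of most kits.
3. Test three whites at fivefold and tenfold dilution, with and without a magnesium spike, and include sample blanks for cloudiness. Go ahead if corrected results agree within 10% and recovery is 90 to 110%.
4. If they fail, precipitate the protein with trichloroacetic acid at 5% final, spin, neutralise the supernatant and retest, treating standards alike.
5. Run the sixty in random order, with a pooled white in every batch to track drift. Use disposable plastic, as tap water residues add magnesium.

Flame AA is better if the kit still fails or you need to resolve differences of only a few percent. For that, dilute about 400-fold in dilute acid with 0.1% lanthanum and read at 285.2 nm. Ask about training slots now, so you could still switch in week two.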